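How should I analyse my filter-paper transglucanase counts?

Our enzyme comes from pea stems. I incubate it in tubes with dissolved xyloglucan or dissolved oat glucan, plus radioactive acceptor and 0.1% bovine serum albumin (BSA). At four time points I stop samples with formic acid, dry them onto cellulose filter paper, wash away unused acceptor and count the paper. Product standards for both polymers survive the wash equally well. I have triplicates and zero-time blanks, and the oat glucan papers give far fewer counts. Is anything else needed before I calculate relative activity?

Best answer: You can work with the data you have.

Seeing filter paper alongside 0.1% BSA does make me check when the enzyme meets the paper. If insoluble cellulose is present as the donor, that little BSA can leave its activity badly underestimated, probably because the enzyme becomes stuck on fibres. One then needs to titrate BSA to several percent on each donor and see how much enzyme can be eluted from the cellulose.

In your protocol, the reaction runs entirely in solution and is stopped before it touches paper. The paper only holds finished product, so any enzyme binding at that stage cannot affect the rate. Your routine BSA level is appropriate, and the ordinary analysis applies.

1. Subtract the matching zero-time blank from each reading.

2. Convert the corrected counts to amounts of product using your counting efficiency and the acceptor's specific radioactivity. Your standards already show that washing does not favour either polymer.

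3. Plot product against time for each replicate, and fit the initial linear portion. If the xyloglucan curve bends at later times, use its early points, since including the bend would flatter the slower donor.

4. Express each slope per amount of enzyme, and average the three slopes for each donor.

5. Calculate relative activity as 100 × mean oat glucan slope / mean xyloglucan slope.

6. Attach an uncertainty. For independent measurements with modest errors, square the relative standard error of each mean, add the squares, and take the square root to get the ratio's approximate relative standard error. If the oat glucan slope is indistinguishable from zero, give a detection limit instead.

7. State the donor and acceptor concentrations, pH, temperature and BSA content with the result.

If the slopes bear out your raw counts, you can say that this preparation uses oat glucan more slowly than xyloglucan under those conditions.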